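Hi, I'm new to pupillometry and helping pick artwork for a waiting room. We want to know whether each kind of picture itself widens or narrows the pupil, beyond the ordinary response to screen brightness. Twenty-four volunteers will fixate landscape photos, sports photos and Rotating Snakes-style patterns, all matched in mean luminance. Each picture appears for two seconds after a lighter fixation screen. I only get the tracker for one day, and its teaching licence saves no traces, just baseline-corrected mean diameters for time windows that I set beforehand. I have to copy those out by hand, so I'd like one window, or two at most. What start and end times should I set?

The tracker will give me diameter relative to a lighter fixation screen, whereas I want the change caused by the picture itself. Every picture darkens the display, so all three categories could show widening even if their content narrows the pupil. Matching mean luminance helps me compare categories, but it supplies no zero. Nor can I wait out the darkness response, which continues throughout the two seconds. I need a uniform grey trial at the pictures' luminance to subtract.

Could one average then describe what remains? The pupil barely responds for the first quarter second. The onset of spatial detail or colour usually causes a brief constriction, even without extra light, which is deepest somewhat before one second. Widening related to interest or arousal builds more slowly. A high-contrast Snakes pattern could therefore narrow the pupil first and widen it later, averaging to nothing, and without traces I could never discover that. A late window alone would miss the narrowing, so the second window is worth the copying. Recovery from constriction will spill into it, so I would call something widening only if it exceeds grey.

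Looking at bright or dark regions could also matter. Fixation limits that, although central brightness remains part of each picture's effect. Steady gaze also keeps viewing-angle errors small, and differences in resting pupil size largely drop out because each volunteer is compared with themselves.

I would set 0.4 to 1.1 seconds and 1.4 to 2.0 seconds after picture onset. Mix in plain grey trials matched to the pictures' luminance, following the same fixation screen, and subtract each volunteer's grey value in each window. Negative means narrowing and positive means widening. I am confident about needing grey, and moderately sure of the exact boundaries.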